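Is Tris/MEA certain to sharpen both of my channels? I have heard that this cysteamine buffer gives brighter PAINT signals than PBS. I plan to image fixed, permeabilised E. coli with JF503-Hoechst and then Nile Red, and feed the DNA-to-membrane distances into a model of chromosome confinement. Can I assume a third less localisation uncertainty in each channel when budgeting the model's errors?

Nile Red is the catch, because you cannot count on it benefiting. For JF503-Hoechst in fixed E. coli, the gain is dependable: expect brighter events of similar duration and about a third less uncertainty. Potomac Yellow and Potomac Gold also benefit in these cells, though you shouldn't assume the same fraction. I would swap Nile Red for Potomac Gold and use fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted to pH 8.0 at the end. Then give your model each channel's own nearest-neighbour precision, measured before merging localisations.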